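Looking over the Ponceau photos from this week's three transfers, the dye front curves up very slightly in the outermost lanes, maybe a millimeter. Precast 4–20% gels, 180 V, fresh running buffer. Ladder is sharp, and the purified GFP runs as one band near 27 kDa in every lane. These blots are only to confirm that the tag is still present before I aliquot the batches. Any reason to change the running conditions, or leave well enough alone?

Leave well enough alone. A millimeter of curvature in the outer lanes is a normal edge effect, and the sharp ladder and single band show the gels are running well. If it ever becomes pronounced, drop to 150 V and load sample buffer in any empty wells.

For the tag check itself:

1. Use an antibody against the tag, since losing something as small as a His tag may not visibly shift the band, and anti-GFP will detect both forms.
2. Include a known tagged batch if you have one, and compare the antibody signal with the Ponceau staining. Much weaker signal for the same load would suggest partial clipping.

If the 27 kDa band lights up, go ahead and aliquot.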